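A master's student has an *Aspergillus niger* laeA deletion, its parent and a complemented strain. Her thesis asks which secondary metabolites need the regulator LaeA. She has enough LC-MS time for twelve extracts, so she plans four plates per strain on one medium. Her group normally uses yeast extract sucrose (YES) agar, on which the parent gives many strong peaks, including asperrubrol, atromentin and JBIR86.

**1. Which medium should she use, and why?**

She should use Czapek yeast autolysate (CYA) agar. Asperrubrol, atromentin and JBIR86 require LaeA on CYA, but YES bypasses that requirement by an unknown mechanism. Her usual plates could therefore hide about half of the affected metabolites, while switching costs only a couple of compounds in coverage.

**2. How should she run the comparison?**

She should grow all three strains for seven days at 25 °C in darkness, extract three plugs per plate with ethyl acetate, dichloromethane and methanol, then dry the extracts and redissolve them in methanol. She should look for lost, increased and new peaks, and check that complementation reverses each change. She should also measure pH, since the mutant's poor acidification could affect metabolites indirectly.

**3. What can she conclude when mutant and parent look alike?**

An equal peak means that LaeA is dispensable for that compound on that medium. If she expected a loss, she should try a leaner medium. A compound missing from both strains has not been tested at all.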